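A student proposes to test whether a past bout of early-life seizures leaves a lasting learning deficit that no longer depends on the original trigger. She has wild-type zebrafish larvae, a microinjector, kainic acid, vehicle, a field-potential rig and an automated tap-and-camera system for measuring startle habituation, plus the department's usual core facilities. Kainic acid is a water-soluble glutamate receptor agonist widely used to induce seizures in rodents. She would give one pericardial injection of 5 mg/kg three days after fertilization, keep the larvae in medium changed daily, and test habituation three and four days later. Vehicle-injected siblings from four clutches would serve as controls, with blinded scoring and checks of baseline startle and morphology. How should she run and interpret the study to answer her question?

Her question requires the trigger to be gone by testing, so I need to estimate how much goes in and how it leaves. A larva weighing roughly 0.3 mg receives 1.5 ng, or 7 pmol, which is about 25 µM averaged over its body. I know that low micromolar kainate can excite neurons, although brain exposure may be below that average.

In a rodent, the kidneys would remove most of it within hours. This animal has a newly functioning pronephros, immature gills and a developing blood-brain barrier. Kainate is charged, crosses membranes poorly and is unlikely to be metabolized much. Daily medium changes remove only what has already escaped, so water solubility does not guarantee washout.

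With a six-hour half-life, three days would leave a negligible few nanomolar. With a two-day half-life, about 9 µM would remain, and 6 µM a day later. I do not know the true rate, but slow loss is plausible enough that poor habituation on both days could reflect continuing drug action.

Could injection injury, family background or general sickness mislead her instead? Vehicle siblings, four clutches, and the startle and morphology checks address those reasonably well. None reveals retained kainate, which could alter habituation while sparing the first startle. Even a quiet field recording would not exclude receptor activation below seizure threshold.

I would therefore have her start with a pilot, asking the mass spectrometry core to measure kainate in rinsed, pooled larvae just after injection, a day later and on both test days. Twenty larvae initially contain about 30 ng, so detecting one percent should be feasible. In siblings, she should record field potentials to establish that this dose causes seizures and that they end before testing.

If kainate has fallen well below active levels and seizures have stopped, her planned comparison can support a deficit that outlasts the trigger. If it persists, she should switch to a brief bath exposure to pentylenetetrazole with verified washout, because the kainate design could not separate a lasting consequence from ongoing exposure.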